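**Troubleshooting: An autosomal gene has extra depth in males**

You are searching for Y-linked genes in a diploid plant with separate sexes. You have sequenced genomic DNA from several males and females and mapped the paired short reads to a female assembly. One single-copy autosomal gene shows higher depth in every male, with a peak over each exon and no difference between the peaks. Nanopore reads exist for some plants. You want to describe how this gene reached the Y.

The usual response is to call a retrocopy, because reverse-transcribed mRNA would add exons alone. The flaw is that depth counts only reads that align. A complete Y-linked duplicate with conserved exons and heavily diverged introns leaves the same peaks. Sharp edges do not help, since conservation can drop abruptly near splice sites.

**What to do**

1. Scale each plant's depth by its genome-wide mean, and calculate the male-to-female ratio R for exons and introns separately. Estimate extra copies as 2R − 2 from the exons. Inspect female depth, because a dip there exaggerates R.

2. Map long reads from both sexes with a genomic aligner. Male excess that continues through the introns, with far more variants there than in exons, indicates a complete duplicate. It suggests an older copy with exons preserved by purifying selection, although it does not prove function.

3. Collect candidate long reads, including clipped and unmapped ones, and run them through a splice-aware aligner such as GMAP. Direct joins between exons support a retrocopy. Do this even if step 2 showed no excess, because standard NGM-LR or BLASR settings can miss real retrocopies. Keep the runs separate, as splice-aware alignment can leave most ordinary genomic reads unmapped.

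4. For plants with only short reads, search for male-specific exon-exon junctions. Assemble the clipped ends and unmapped mates of exonic reads to see whether they enter the next exon or a divergent intron. Clipping itself fits both. These checks rest on reasoning, whereas comparing read types has been demonstrated.

5. Accept a structure only if it explains all the alignments and recurs in other males. Otherwise, report amplified exons and state both explanations.

Both errors are known from examples in one group of fishes. Their frequency and the divergence required are unmeasured, so let your own alignments decide.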